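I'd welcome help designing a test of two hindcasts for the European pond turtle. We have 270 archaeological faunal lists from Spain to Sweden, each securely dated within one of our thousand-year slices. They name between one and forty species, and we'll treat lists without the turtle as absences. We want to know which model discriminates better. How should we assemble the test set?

Dating error is what most people would fear, but each of your lists already fits a single slice. The harder matter is that uneven records invite you to discard the weakest, and whatever is correlated with weakness leaves with them. When chemists remove protein from plasma, they also lose some of the steroid they wanted to measure, probably because the two are bound together.

Short lists may likewise come bound to places that your models call unsuitable. Removing them would shed some false absences, but also many correct ones that were easy to predict. Both models could then look worse although neither had changed.

Don't expect a richness minimum to improve discrimination, therefore. It can lower specificity, the true skill statistic and AUC while boosting sensitivity and precision. That pattern comes from an African antelope, so check it for turtles. Fix thresholds on modern data, then compare the fractions of short and long lists predicted suitable. A larger fraction for long lists among absences means that specificity will fall, and among presences that sensitivity will rise.

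Build nested test sets, starting with all 270 and requiring one more species each time, up to about ten or until either class gets thin. Give counts and prevalence for each, and call one model better if it stays ahead across the sets.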